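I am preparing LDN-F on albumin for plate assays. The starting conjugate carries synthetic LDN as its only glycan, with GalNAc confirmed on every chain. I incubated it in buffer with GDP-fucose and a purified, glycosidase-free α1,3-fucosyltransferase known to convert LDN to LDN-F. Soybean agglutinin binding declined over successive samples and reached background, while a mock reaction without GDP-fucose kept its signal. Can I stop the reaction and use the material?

Yes, you can read this decline as conversion. Lost lectin binding misleads when some chains lack GalNAc, as can happen during expression in plants. There, hybrid FucT9a yields substantial fucosylated terminal GlcNAc with limited LDN-F, while schistosome FucTD and FucTE yield mostly LDN-F, and the lectin cannot distinguish the outcomes. Every chain in your tube began with GalNAc, however, and nothing in the reaction can remove it. Fucosylation is the remaining explanation, and your mock reaction supports it.

Finish the preparation in the ordinary way.

1. Confirm that you compared equal amounts of conjugate from the reaction and the mock.
2. Use a dilution series of starting conjugate to estimate how little LDN your assay can detect.
3. Stop the reaction, purify the conjugate away from the enzyme and nucleotides, and measure the recovered protein.
4. Store it in aliquots, keeping the mock-treated material as the LDN control for your plates.

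Describe the product as LDN-F conjugate with no residual LDN detectable by soybean agglutinin. You do not need to search for GalNAc-free side products before using it.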